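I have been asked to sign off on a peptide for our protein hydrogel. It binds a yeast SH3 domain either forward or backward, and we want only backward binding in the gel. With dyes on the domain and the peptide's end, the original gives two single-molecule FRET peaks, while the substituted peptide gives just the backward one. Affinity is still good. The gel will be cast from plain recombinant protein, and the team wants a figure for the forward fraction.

What I have describes a peptide with two changes, a substitution and a dye, and the gel gets only one. The dye meets a different surface when the peptide flips, so it could penalize forward binding alone. The original might tolerate that and keep both peaks, while a mild substitution pushes the forward peak below detection. Backward binding would preserve the affinity. Without dye, forward could even be the majority.

So I need the substituted peptide itself, with and without dye, in one assay that does not use fluorescence. NMR could serve, provided the orientations give separate, assignable signals that I can quantify. I will include both forms of the original if material allows, but they cannot stand in for the mutant, because the two effects may not add.

I will convert each forward fraction f to odds, f/(1−f). Labeled over unlabeled gives the dye's bias, and unlabeled mutant over unlabeled original gives the substitution's effect. The team gets the unlabeled fraction. For now, it lies anywhere from near zero to nearly the original's.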